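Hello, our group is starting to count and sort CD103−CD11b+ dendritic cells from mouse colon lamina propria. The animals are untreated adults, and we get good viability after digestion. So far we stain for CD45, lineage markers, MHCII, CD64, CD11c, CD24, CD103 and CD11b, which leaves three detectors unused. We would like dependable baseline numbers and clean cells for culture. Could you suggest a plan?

Give two spare detectors to CD14 and CD26, and plot them against each other inside your CD64−CD24+CD103−CD11b+ gate. Expect about 30% to be CD14+. The CD26+ part of that fraction is dendritic cells, while the CD26− part is macrophages missing CD64, F4/80, CD88 and CX3CR1. Your present panel keeps those macrophages, and a CD14 dump would lose genuine dendritic cells. Count and collect both CD14−CD26+ and CD14+CD26+ cells from each mouse. Support comes from just one laboratory, so verify that your CD14+CD26− cells ingest zymosan much more readily than either.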